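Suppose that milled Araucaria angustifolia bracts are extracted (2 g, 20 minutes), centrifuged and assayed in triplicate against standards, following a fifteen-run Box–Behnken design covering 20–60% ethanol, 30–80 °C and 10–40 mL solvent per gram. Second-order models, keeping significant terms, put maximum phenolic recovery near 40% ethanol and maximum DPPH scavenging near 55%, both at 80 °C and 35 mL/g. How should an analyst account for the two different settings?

I first ask whether these two responses ought to peak together. A total phenolic assay, presumably Folin–Ciocalteu, adds up reducing material as equivalents of a standard. DPPH scavenging weights compounds by how effectively they quench one radical in the time allowed. Changing the ethanol content changes which compounds dissolve, so an extract can contain slightly less phenolic material and still scavenge more.

Could the fitting have created the gap? I notice that 40% is the design centre, exactly where an optimum lands if the ethanol squared term is kept while its linear and interaction terms are dropped. But 55% is three quarters of the way to the edge. Moving the peak that far requires an ethanol slope about one and a half times the curvature coefficient, which would usually be detected if the curvature was. Pruning could plausibly account for several percentage points, but less readily for all fifteen. Still, with only three ethanol levels, I would treat both peaks as approximate.

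I also wonder about evaporation, since 80 °C is close to boiling for these mixtures. Open vessels could lose ethanol and shift the nominal optima, but both assays sample the same extracts, so that would not by itself separate their peaks. With covered vessels and 20 minutes of heating, it should be minor.

I would account for the settings as a modest difference in solvent selectivity: about 40% ethanol recovers the most assay-reactive phenolics, while about 55% probably favours a mixture more effective against DPPH. That does not identify the compounds, and 80 °C is only the best temperature within the tested range. I would run confirmatory extractions at both ethanol levels, at 80 °C and 35 mL/g, then choose according to the goal, or use 45–50% if little is lost in either response.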